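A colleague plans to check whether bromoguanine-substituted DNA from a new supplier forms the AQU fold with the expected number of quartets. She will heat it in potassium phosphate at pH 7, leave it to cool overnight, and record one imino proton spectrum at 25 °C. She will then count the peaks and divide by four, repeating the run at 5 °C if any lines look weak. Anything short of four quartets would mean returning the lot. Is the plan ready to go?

As written, this plan would reject good DNA. At 25 °C, AQU shows only three quartets' worth of iminos between about pH 6.5 and 8, because the signal of the outer quartet under its four loop cytosines drops out. The cold run is no dependable safeguard, since loop motion continues even at −10 °C. The essential change is to acidify the sample after folding, within the following procedure.

1. Fold the DNA at pH 5.8 in 20 mM potassium phosphate with 30 mM KCl, going from 90 °C to 0 °C within minutes. That makes roughly four-fifths of it AQU. Her slow, neutral anneal would yield nearer a third.

2. Raise the pH to about 7 and acquire a starting 1D spectrum at 25 °C.

3. Work down to pH 4, for example in half units, acquiring at every stop. Stopping at pH 6 would leave the signal broad. The tube must not be reannealed, as that would reset the balance of conformers.

4. Overlay the aromatic regions. Sharper or displaced H8 resonances need not signal a new structure. An additional set does raise the suspicion of refolding, and a count from such a spectrum should not be assigned to the neutral fold. What she needs is growing imino area with the fold and its proportion unchanged.

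5. Establish that the added protons lie in a quartet, because low pH can make loop and tail iminos visible too. One route is to assign H1–H8 NOEs with residue-specific nitrogen-15 and carbon-13 labels.

6. Replace the peak tally with A/(4a), since the four affected iminos overlap. Here A is the whole Hoogsteen imino area of AQU alone, at its fullest, and a is the area of one AQU proton in that spectrum.

She should judge the supplier on that value, and keep the lot if it comes to four.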